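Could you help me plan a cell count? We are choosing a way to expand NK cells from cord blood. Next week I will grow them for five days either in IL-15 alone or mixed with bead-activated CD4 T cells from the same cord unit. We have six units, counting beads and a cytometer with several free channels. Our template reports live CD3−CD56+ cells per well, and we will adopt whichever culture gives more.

Label the NK cells with CFSE before mixing, in both arms, and count them by that label. NK cells touching activated T cells can acquire surface CD3 and dim CD4 staining. Your template could miss anywhere from a few percent to over a third of them, in the mixed arm only, and so pick the wrong winner.

Include T-only wells. At harvest, break up conjugates with EDTA and pipetting, and stain for viability, CD56, NKp46, CD16, CD3 and CD4. Gate tight live singlets, take the dye-positive cells, and confirm their NK markers. Where division has faded the dye, use CD56 together with either NKp46 or CD16.

Look at CD3 and CD4 last. Keep negative and dim cells, and reject only those as bright as the T cells in that well. Use this inclusive count for both arms, and report 1 − (strict count/inclusive count) for each unit.

The evidence for transfer is limited and may not extend to cord blood, so check for a shift. If labelled cells show none, your template is fine.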